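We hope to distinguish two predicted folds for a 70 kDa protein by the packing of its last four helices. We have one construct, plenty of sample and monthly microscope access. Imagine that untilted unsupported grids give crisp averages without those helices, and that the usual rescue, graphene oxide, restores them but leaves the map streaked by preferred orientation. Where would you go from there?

I would ask how much those crisp averages actually exclude. Crispness shows that many images agree, and says little about the ones that don't. In any mixed population, a well-behaved majority can dominate the summary so thoroughly that the sample seems uniform.

Your majority would be partial molecules, probably damaged at the air–water interface. Any intact survivors might lie differently from those on graphene oxide. Dismissing the first dataset could then cost you the angles that distinguish the two folds.

Go back to it, including everything you rejected. Remove the crowded classes without the four helices, increase the number of 2D classes, and keep reclassifying until you stop gaining complete views. Retain sparse classes if they show that region and secondary structure. The evidence is limited to one protein, but favours this selection over 3D classification. Where the orientation distributions fill each other's gaps, pool the intact particles, remove duplicates and refine. Check directional resolution and that all four helices remain clear.

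Only if this fails to provide the angles would I tilt. It can work below 100 kDa, at a price in signal and with variable results, so start with a short run at 30–35° and look for detailed new views and less streaking.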